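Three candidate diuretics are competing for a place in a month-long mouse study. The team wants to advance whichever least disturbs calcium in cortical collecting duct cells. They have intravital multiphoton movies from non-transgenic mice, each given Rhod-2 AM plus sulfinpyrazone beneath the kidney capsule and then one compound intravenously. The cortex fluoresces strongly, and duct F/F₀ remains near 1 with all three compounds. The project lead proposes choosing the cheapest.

Postpone the choice and repeat the imaging with dye delivered by micropuncture.

**1. Why can the existing movies not rank the compounds?**

The ducts probably contain almost no indicator. Subcapsular delivery brightens proximal tubules while missing collecting ducts, and sulfinpyrazone does not rescue it. Every compound would therefore look inert. This loading pattern rests on limited images, so check duct brightness against uninjected cortex.

**2. What produces usable recordings?**

Using a glass tip a few micrometres wide, slowly infuse Rhod-2 AM into distal tubules or nearby interstitium at several sites, initially trying 100–200 µM. Allow about 30 minutes. Accept only undamaged, diffusely labelled cells in flowing ducts, record matched periods before and after dosing at about 1 Hz, and finish with local ATP to confirm responsiveness.

**3. What should decide the ranking?**

Use each mouse's change in mean F/F₀ and peak frequency relative to vehicle. The tallest peak would mislead, since roughly threefold transients occur without treatment, and uneven loading makes the percentage of responders unreliable. Track luminal diameter too, because diuretics may raise calcium simply by increasing flow.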